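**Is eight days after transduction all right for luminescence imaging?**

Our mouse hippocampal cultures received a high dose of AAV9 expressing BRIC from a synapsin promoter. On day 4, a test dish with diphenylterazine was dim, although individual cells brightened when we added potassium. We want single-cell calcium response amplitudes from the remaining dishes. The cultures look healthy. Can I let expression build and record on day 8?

**Best answer**

Your sensor is BRIC, and that makes day 8 a reasonable choice. Waiting causes trouble with strongly expressed Orange CaMBI 110, which can form widespread fluorescent puncta by about day 5, leaving cells that barely luminesce and no longer respond. The suspected, unproven cause is cross-linking through its two copies of a dimeric fluorescent protein. BRIC carries a single monomeric one, and the CaMBI schedule does not transfer to it.

Go ahead as planned. On the day, make your normal check of cell health and expression, add diphenylterazine, and collect unstimulated frames before bringing potassium to about 30 mM.

The baseline will fall as substrate is consumed. For a short recording, subtract background to obtain each cell's luminescence L(t), then fit the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the starting level, P the plateau and k the decay rate. Report L(t)/B(t) − 1. Your test dish already responded, and the additional expression may well give you more light.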